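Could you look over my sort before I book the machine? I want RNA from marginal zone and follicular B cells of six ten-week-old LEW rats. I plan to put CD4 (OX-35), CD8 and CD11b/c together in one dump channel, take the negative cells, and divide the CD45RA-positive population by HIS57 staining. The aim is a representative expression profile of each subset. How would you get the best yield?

Take CD4 out of the dump. Most marginal zone B cells in LEW spleen display it, and nearly half match CD4 T cells in brightness. You would lose roughly half or more and profile the dimmer remainder.

Before sorting, stain unseparated cells for CD4, CD45RA, HIS57 and TCR, with an isotype control and doublets excluded, to see the overlap. Then try CD3 as the replacement, keeping CD11b/c. For each subset, divide the absolute number collected by the number loaded. Proceed to RNA when marginal zone recovery is close to follicular recovery.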